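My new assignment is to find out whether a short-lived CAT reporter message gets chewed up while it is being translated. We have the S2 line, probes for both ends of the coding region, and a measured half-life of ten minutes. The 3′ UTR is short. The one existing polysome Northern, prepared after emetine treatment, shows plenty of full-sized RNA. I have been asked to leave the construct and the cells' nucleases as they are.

Continuous transcription keeps topping up intact mRNA, so decay intermediates remain a tiny share of the signal. I should interrupt it before immobilizing ribosomes. That means 5 µg/mL actinomycin D for ten minutes, one half-life, followed by ten more with 100 µg/mL emetine also present. The first interval costs me about half the full-length message, but molecules caught midway through decay should stand out better. Evidence for the timing is slim, so I'll check a briefer shutoff and none, then keep the best fragment ratio I can comfortably detect.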